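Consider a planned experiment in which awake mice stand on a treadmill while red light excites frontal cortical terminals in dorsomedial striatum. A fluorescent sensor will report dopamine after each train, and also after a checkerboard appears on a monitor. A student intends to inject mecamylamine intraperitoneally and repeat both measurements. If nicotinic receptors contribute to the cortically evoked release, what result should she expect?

She should expect the checkerboard response to fall by more than half and the optogenetic response to stay essentially intact, given 10 mg/kg and a 30-minute wait. The test she needs follows from how those readings arise.

1. A blocker shrinks a signal through its target only if the signal depends on that target and the block is sufficient under the conditions used. An unchanged peak can therefore mean either independence or insufficient block.

2. The checkerboard cannot decide between them. It evokes dopamine through a sensory circuit, and an injected drug could act anywhere along it. Its suppression does not establish adequate block at the illuminated site.

3. She therefore needs to apply the drug at that site. An optofluid cannula lets her stimulate, record and infuse together.

4. A change needs a reference. She records for 7.5 minutes, stimulating every 30 seconds, and calls the mean response B. She starts mecamylamine at 2 µg/µL and 0.06 µL/min, lets it flow for about 10 minutes, and measures the new mean, A. The fraction remaining is A/B.

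5. Time and fluid can alter that fraction too, so she repeats the procedure with saline in the same mice. The fraction lost to the drug is 1 − (A/B with drug)/(A/B with saline).

6. Infusion leaves about 40% of this response. If saline leaves it steady, she should get roughly 1 − 0.4/1 = 0.6.

7. The injection protocol thus probably misses a nicotinic component. Strong optogenetic drive might overcome a partial systemic block, but the cause is unsettled, since dose, delay and handling change along with route.

8. A nicotinic effect should also appear with a chemically unrelated blocker, which makes DHβE a sensible specificity check.

She should build the experiment around local infusion, and infer a nicotinic component if both blockers outdo saline.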